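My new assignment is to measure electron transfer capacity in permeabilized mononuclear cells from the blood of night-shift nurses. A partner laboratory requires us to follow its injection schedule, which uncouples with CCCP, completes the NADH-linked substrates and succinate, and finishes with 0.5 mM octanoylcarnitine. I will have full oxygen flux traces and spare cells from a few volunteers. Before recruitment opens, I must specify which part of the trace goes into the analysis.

Automatically marking the end of the trace would be risky. Human blood mononuclear cells can lose flux when octanoylcarnitine arrives after the uncoupler, and I would then understate the nurses' capacity. Given a free hand, I would drop that injection and assess fatty acid oxidation in a parallel, ADP-stimulated chamber.

Since the schedule requires it, I need to see what it does in our hands. One falling trace would not tell me, because uncoupled respiration might drift down anyway. I will split a volunteer's cells between two chambers and bring both to a stable uncoupled plateau on the same substrates. One will get 0.5 mM octanoylcarnitine and the other an equal volume of vehicle, and I will compare them over the same interval. I will repeat this with the other volunteers.

If the octanoylcarnitine chamber falls further, I will specify the plateau before the injection as capacity. If both fall alike, I will examine the CCCP dose, the vehicle and drift. If neither falls, I will keep the partner's order and use the final plateau.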